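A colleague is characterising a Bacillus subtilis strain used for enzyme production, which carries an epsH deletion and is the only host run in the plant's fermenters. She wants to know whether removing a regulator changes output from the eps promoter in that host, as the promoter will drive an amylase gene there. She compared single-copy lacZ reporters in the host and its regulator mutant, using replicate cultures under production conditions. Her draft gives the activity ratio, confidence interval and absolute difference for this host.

Her comparison is the right one. A shared polysaccharide deletion causes trouble when the strains stand in for matrix-producing cells, since the regulator's apparent effect may depend on that deletion. Here the strain lacking epsH is itself the system of interest. The promoter will be used in that very host, under the conditions she tested, so any interaction with the deletion is part of the effect she needs to know. Restoring epsH would answer a different question. She should report the ratio as drafted and proceed with the amylase construct.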